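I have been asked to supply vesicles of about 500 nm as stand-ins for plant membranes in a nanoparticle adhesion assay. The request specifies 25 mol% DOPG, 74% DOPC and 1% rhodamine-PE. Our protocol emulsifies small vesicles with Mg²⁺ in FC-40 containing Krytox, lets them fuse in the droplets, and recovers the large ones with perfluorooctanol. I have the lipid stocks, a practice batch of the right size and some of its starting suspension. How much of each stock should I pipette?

I can't just pipette 25:74:1. DOPC and dye survive fusion and release only about a third as well as DOPG, so I could get 50% DOPG and a more negative surface. I'll run both practice samples by LC-MS with internal standards, divide each lipid's final signal by its initial one, and normalize to DOPG. Then I'll divide each target fraction by that retention and rescale to 100%. One third suggests starting at 10% DOPG. That factor comes from one formulation and the correction is untested, so I'll bracket it and measure the finished composition.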